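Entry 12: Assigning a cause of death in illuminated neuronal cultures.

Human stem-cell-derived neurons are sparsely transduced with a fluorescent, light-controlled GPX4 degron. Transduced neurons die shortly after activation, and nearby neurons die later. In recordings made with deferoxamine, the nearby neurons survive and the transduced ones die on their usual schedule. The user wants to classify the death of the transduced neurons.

A quick verdict of "iron independent" could mistake poor drug access for biology. Deferoxamine mainly captures extracellular iron. After abrupt GPX4 loss, it can interrupt spread without protecting the initiating cells, and several hours of advance treatment should not be expected to change that.

To resolve this, repeat with membrane-permeable 2,2′-bipyridyl. Dilute a 100 mM DMSO stock to 100 µM, with 0.1% DMSO as the control. Try adding it 30–60 minutes before activation, and do not wash it out. If unilluminated neurons tolerate it badly, use less or image more briefly.

Register transduced neurons before their fluorescence is degraded. Compare areas under the percent-death curves separately for transduced and nearby neurons. Rescue of the transduced group supports iron dependence.

Bipyridyl is not specific to iron, so also pretreat wells with 3–5 µM ferrostatin-1. Verify GPX4 degradation during chelation, and assess phototoxicity using a degron-free construct.

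This advice has a small evidence base, and laboratories report differing outcomes. Confirm it by testing both chelators on one batch of neurons.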